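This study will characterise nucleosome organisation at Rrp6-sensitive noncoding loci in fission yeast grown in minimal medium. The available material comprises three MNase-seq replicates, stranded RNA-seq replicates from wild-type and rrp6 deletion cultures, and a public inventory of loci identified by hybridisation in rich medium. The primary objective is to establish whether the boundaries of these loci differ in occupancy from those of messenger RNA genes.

Eligibility will be settled before any occupancy is averaged. Inventory loci that lack Rrp6 sensitivity in our cultures could otherwise impose their own pattern on the class, even as a minority.

RNA coverage will be normalised to ten million mapped reads and averaged across replicates. A locus will qualify when the per-nucleotide value of (deletion + 1)/(wild type + 1) remains near or above two. Other loci will be recorded as unresponsive if adequately covered, and as indeterminate otherwise. Neither label will imply stability.

The primary analysis will display the whole inventory, qualifying loci and nonqualifying loci separately, in unscaled 500 bp windows at both boundaries. Messenger RNAs and stable noncoding RNAs will serve as comparators. Conclusions about the class will rest on qualifying loci alone, and features concentrated elsewhere will not be attributed to it. Retained features will be assessed for contributions from flanking genes and MNase bias.

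Sensitivity analyses will use thresholds of 1.5 and 2.5 and independently determined transcript ends. Because heterogeneous ends smear profiles, a level trace will be reported as lacking well-defined depletion.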